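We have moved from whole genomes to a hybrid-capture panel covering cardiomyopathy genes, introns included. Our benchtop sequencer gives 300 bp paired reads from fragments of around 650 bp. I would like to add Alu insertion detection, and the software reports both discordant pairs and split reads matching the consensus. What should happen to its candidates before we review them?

Exclude everything within 200 bp of a 7SLRNA annotation, and exclude pair-only candidates within one fragment length of reference Alus, measuring lengths after capture. A narrow Alu-only filter fails on panels too: Alu's ancestor, 7SL, matches the consensus but is annotated separately, and ordinary pairs entering existing Alus can suggest insertions hundreds of bases away.

Long, uniquely anchored split reads locate junctions regardless of fragment size, so spare them the wide Alu mask. These settings are unproven for your panel. Look for candidates clustering beyond the boundaries, and confirm exempted calls by PCR.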